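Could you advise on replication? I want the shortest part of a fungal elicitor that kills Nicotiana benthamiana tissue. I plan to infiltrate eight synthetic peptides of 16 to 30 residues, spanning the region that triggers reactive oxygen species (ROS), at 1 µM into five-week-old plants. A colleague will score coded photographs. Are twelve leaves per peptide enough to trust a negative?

Scoring bias would be most people's concern, but your coding handles that. What troubles me is that every negative will come from a fragment tested in just one form. If the form itself suppresses activity, replication only repeats the error.

Free peptides from one fungal elicitor family can trigger ROS yet fail to kill, while the same segments kill on a carrier, perhaps because they are more stable there. Twelve healthy leaves could thus persuade you that the minimum is longer than it is.

Spend your replicates on fusions to His-tagged maltose-binding protein (MBP), and keep peptides for ROS. Infiltrate the uncleaved fusions at equal molarity, using 1 µM if that is well above the full-length protein's half-maximal dose. Include identically purified MBP and the full-length fusion on each leaf, and compare the core in both formats. Run three independent experiments, scoring days two to five. Trust a negative at that dose when a mass-verified fusion repeatedly matches MBP while a longer one kills.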